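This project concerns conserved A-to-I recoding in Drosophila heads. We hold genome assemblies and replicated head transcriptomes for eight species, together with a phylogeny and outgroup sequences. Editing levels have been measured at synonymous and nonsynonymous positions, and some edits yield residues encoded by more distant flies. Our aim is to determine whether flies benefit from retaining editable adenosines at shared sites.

Inclusion. Restorative sites will remain, because former tolerance of G cannot distinguish compensation from adaptation.

Ancestral calls. Each path's tested descendant will be excluded from editing calls and conservation filters. Two other species, including a descendant of the ancestor, must show editing, and their levels will be averaged.

Null expectation. We will count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). We assume that weak sites favour A and that purging of unwanted editing does not weaken as editing rises. Without any benefit of editability, at least NG = N − S × Nw/Sw sites favour G. Substitutions should average at least (N − NG) × RN + NG × RS, using matched background nonsynonymous (RN) and synonymous (RS) A-to-G rates.

Inference. Simulations will draw rates from normal distributions with binomial variances and counts from Poisson distributions. P is the proportion of totals no greater than observed.

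Limits. Cephalopod findings conflict between labs and may not extend to flies. We will vary species sampling and the ancestral calling rule separately. With few shared sites, a nonsignificant result will be inconclusive.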